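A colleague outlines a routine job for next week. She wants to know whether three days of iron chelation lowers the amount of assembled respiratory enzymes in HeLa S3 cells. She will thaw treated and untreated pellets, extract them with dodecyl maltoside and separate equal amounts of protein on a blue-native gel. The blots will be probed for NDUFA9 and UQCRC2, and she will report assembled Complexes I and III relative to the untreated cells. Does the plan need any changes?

The plan is sound. Blue-native gels do call for an extra check when a conclusion rests on free F1 from ATP synthase. That band appears in some dodecyl maltoside extracts of frozen mammalian material and may be made by the method, so it needs a clear-native comparison before anyone calls it an assembly defect. Her antibodies, however, report Complexes I and III, and F1 enters none of her measurements. Blue-native PAGE works for immunoblotting both complexes. She should run the gel as outlined and quantify the bands as usual.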